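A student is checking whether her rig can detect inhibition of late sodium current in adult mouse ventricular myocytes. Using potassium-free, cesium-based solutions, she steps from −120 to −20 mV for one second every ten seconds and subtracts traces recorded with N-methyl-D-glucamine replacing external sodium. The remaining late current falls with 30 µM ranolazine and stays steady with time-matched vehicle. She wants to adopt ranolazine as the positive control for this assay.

The readout here is isolated sodium current under voltage clamp, with potassium currents suppressed.

**1. When is ranolazine a misleading control in mouse myocytes?**

It misleads when the expected response is action potential shortening. At 30 µM it prolongs APD90 despite inhibiting late sodium current and despite negligible IKr, presumably by affecting other currents. For that endpoint, the more selective eleclazine at 10 µM is preferable, and limited evidence indicates that it shortens APD90 even in wild-type cells.

**2. Does that difficulty affect her measurement?**

No, it does not. APD90 reflects the balance of many currents, whereas she controls the voltage and measures only the sodium-dependent component. Her steady vehicle recordings also argue against rundown. The decrease can be read as late sodium current inhibition.

**3. How should she proceed?**

She should adopt ranolazine as planned. She integrates each subtracted trace from 350 to 800 ms and divides by cell capacitance to obtain the normalized charge, Q. Percentage inhibition is then 100 × (baseline Q − drug Q)/baseline Q.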